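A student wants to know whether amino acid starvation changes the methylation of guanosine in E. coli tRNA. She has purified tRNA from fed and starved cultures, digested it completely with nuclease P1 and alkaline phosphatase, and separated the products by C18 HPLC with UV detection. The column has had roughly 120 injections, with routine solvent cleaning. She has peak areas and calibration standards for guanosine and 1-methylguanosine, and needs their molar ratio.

Start with how a peak arises. Absorbance is proportional to concentration, so at constant flow the integrated area is A = k × f × n. Here n is the amount injected, k is the compound's response factor, and f is the fraction eluting inside the integration window.

Ordinary calibration requires f to stay constant. That can fail for ppGpp on ion-pair C18, where part of the peak may flatten within a few dozen extract injections, probably because retained divalent metals bind phosphate groups. Then f falls by an unknown amount. Such work calls for regular flushing with 50 mM EDTA at pH 8.0, and sometimes for anion exchange as well.

These samples, however, were treated with alkaline phosphatase. Both analytes are nucleosides, so the phosphates needed for that interaction are gone. For resolved peaks we can take f as approximately one, giving n = A / k.

The student should obtain each k from the slope of its standard curve and calculate the ratio as (methylguanosine area / its slope) / (guanosine area / its slope). Her existing cleaning routine can continue.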